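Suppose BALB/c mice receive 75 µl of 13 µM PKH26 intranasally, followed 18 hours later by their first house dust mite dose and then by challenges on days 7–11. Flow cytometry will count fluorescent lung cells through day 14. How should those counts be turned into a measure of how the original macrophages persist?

Assign cells to populations by their markers before reading the dye. The reason follows from the total positive count:

L = A·a + I·i + D·d + G·g.

Here A, I, D and G count alveolar macrophages, interstitial macrophages, dendritic cells, and monocytes plus granulocytes. Lowercase letters are their positive fractions.

Equating L with labeled macrophages assumes that both d and g are zero. Although g stays near zero, d rises temporarily in the CD11b-positive dendritic cell gate during challenges. Checking only g, or only the start and finish, leaves the failing assumption untested.

So measure d during challenges, reasonably on days 8 and 11, alongside dyed saline controls and undyed allergen controls that set the threshold. Remove D·d by separating CD68-low dendritic cells from CD68-high macrophages.

Both a and i start near 0.8, but a holds while i falls, so pooling obscures the decline. Attributing that fall to recruitment would further assume no dye dilution.

Report A·a and I·i separately, together with each fraction divided by its own early baseline.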